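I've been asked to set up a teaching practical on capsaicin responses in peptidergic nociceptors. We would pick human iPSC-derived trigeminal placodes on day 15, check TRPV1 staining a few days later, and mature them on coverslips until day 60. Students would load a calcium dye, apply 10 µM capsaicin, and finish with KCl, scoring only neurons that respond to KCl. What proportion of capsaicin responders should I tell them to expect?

Beginners may load the dye badly, but scoring only KCl responders keeps poorly loaded cells out of the count.

What bothers me is that we would isolate a young tissue and assume that it continues along its original path. If its course depends on adjacent cells, it can survive separation perfectly well and still end up as something else. An early marker shared by both outcomes would give no warning.

The adjacent cells in our dishes are the flat ones, which probably keep placodal neurons peptidergic, although the signal is unknown. Without them the neurons lose CGRP, and early TRPV1 staining appears either way. It also happens that these neurons are less sensitive to capsaicin: they need about 25 µM, and even then fewer than a fifth respond. At 10 µM I should expect very few responders. The class would blame its technique, or leave believing that peptidergic nociceptors hardly notice capsaicin.

Raising the dose would still leave us studying the wrong subtype, so the flat cells have to come along. I'll lift the whole day-15 dish with Accutase, take it gently to single cells, and plate 200,000 cells/cm² on Matrigel-coated coverslips, with 2 µM forskolin in the maturation medium. I'll co-stain a mature spare for CGRP and a neuronal marker. With that preparation, I can tell the students to expect responses in about half of the neurons.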